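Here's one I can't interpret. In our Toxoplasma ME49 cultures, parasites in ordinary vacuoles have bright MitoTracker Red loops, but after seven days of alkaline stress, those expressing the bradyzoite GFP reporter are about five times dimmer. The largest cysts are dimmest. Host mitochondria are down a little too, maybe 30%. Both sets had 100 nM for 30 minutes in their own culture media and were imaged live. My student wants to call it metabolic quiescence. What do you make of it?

I wouldn't call it quiescence yet. Bradyzoites may well have a lower mitochondrial membrane potential, but the size trend makes me suspect incomplete loading first. The cyst wall passes small molecules, but wall, matrix and packed parasites could all slow a reactive, lipophilic dye. Larger cysts may also be more mature, so size alone doesn't settle it. The different staining media are another confound, although the 30% host drop suggests they explain only part of the difference.

The most direct test is to free the parasites. Scrape and syringe both cultures through a 27-gauge needle, then stain them alongside intact cultures, all in the same pH 7.4 medium at 100 nM for 30 minutes. Work promptly, include a viability dye and score only live parasites, using GFP to identify bradyzoites. If you need brief trypsin to open the cysts, treat the tachyzoites identically. Include 10 µM FCCP before and during staining to define the depolarized background.

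If freed bradyzoites approach tachyzoite brightness while intact cysts stay dim, it was access. If intact cysts recover in neutral medium, it was the staining conditions. If healthy, freed bradyzoites stay dim, your student has a case for reduced potential. Should release prove too damaging, load intact cysts for 30, 60 and 120 minutes and see whether the gap closes.

Meanwhile, look at your existing images. Bright parasites at the cyst edge and dim ones in the center suggest poor penetration, whereas GFP fading along with the red at depth suggests optical loss. Measure intensity within mitochondria, since their shape and size can change with differentiation.

I'd confirm any remaining difference with about 20 nM TMRE, loaded to a plateau and left in during imaging, because it responds reversibly. Even then, low potential could reflect greater reliance on glycolysis, so quiescence needs independent evidence, such as reduced protein synthesis and fewer daughter buds by IMC staining.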